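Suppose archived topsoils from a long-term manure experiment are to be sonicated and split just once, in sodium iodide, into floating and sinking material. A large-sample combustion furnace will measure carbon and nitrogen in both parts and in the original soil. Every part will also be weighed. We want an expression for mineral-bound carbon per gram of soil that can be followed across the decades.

Let soil mass M yield heavy material of mass H, holding carbon C and retaining salt S. The furnace reads c = C/(H + S), provided an assay shows the reagent adds no carbon. Hence c(H + S)/M = C/M, and the salt cancels.

Washing removes S but also shrinks C. Three washes cost about a tenth of total soil organic carbon, varying by soil from almost none to a fifth.

Nitrogen recovery stays incomplete even in nitrogen-free iodide, so check it separately. For carbon, dry, weigh and homogenise the fraction unwashed, and report c(H + S)/M.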